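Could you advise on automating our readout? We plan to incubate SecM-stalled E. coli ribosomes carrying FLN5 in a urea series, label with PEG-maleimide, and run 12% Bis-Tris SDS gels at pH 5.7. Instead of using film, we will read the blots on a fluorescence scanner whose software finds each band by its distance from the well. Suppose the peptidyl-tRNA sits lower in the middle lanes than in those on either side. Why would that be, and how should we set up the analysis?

These complexes give faster-running peptidyl-tRNA after incubation at intermediate urea, despite the SDS, and any scanner will record it. The shift depends on the attached tRNA, so don't score it as protein unfolding or cleavage. Nobody knows what happens to the tRNA; altered shape and nicking by a stray RNase are untested ideas.

After incubating and quenching, digest part of each sample with RNase A and load it beside the remainder. The digested chains migrate uniformly. Turn off fixed-distance detection, position the boxes in each lane, and measure folding from the labelled fraction.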